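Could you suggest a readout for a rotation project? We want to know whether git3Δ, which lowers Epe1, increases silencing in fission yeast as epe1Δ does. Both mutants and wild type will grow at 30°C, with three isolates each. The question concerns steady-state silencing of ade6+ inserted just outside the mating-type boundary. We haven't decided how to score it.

Using a signalling mutant alongside epe1Δ calls to mind a difficulty with memory assays. There, an endpoint reflects persistence only if the strains began alike. At tetO-gfp+, git3Δ is poorly silenced by TetR-Clr4-SET even before tetracycline, for unknown reasons, so later off fractions mislead, even when divided by the starting value.

That difficulty needs a release step and a claim about what survives it. You have neither. A standing difference between strains at the boundary is exactly what you want to measure.

Go ahead with the usual readouts. Plate all three genotypes on low-adenine medium and score colony colour, with redder colonies indicating more silencing. Then quantify ade6+ RNA by RT-qPCR against a reference transcript. Expect git3Δ to silence more than wild type, though less than epe1Δ.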